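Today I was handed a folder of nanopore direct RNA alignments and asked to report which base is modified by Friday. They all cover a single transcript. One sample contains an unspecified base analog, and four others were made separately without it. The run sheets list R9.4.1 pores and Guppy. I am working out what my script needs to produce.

My instinct is to total mismatches by base, but error-prone U can gain the most even when C carries the analog. Removing an overall background wouldn't change that.

So I need mismatches / (matches + mismatches) site by site, minus each site's average across the four controls. I'll sort those values and count reference letters in the upper and lower 5%. My candidate must be commoner in the upper tail than in either the lower tail or the transcript. This approach is only lightly tested, so I'll request a known standard too.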